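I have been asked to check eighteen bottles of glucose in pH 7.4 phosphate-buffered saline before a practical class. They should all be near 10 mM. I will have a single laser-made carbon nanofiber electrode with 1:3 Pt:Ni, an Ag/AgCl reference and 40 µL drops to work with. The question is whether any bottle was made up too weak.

My worry is that the last bottles could look weak just because they come last. At 10 mM, this electrode loses oxidation current from scan to scan, and the −0.9 V pulse won't stop that.

What I need most is 60 s at −0.2 V after each scan, with the used drop still on. It protects reuse better than 0 or +0.2 V. It might free gluconate from the nickel, or it might reset the oxide or local pH, but I needn't settle that to use it.

I'll condition with five cycles, each in fresh buffer. Each unstirred drop then gets −0.9 V for 20 s, an immediate sweep from 0 to +0.8 V and back at 50 mV/s, and the hold.

I'll calibrate on the absolute ratio of anodic current near +0.7 V to cathodic current near +0.5 V. That is linear to about 4 mM, so I'll dilute everything fivefold. Ratios can conceal a fading signal, so I'll log raw currents too. No drop comes off until its minute at −0.2 V is over.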